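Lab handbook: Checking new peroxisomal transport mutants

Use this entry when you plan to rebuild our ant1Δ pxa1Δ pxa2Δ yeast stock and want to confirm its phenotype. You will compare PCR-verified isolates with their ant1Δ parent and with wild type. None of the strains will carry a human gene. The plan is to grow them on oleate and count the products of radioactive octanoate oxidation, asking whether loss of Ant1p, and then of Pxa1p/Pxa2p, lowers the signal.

1. Keep the usual oleate medium. We switch to ethanol when testing human ABCD2 or ABCD3 in the triple mutant, because oleate growth conceals their effect. This check involves only yeast's own transporters. Oleate is suitable for detecting Ant1p by deletion and Pxa1p/Pxa2p in an ant1Δ background, so no ethanol cultures are needed.

2. Grow replicate cultures of every strain overnight at 28°C. Use a single batch of medium so that differences reflect genotype.

3. Wash the cells and suspend them in 9 g/L NaCl at an OD600 of 1. Washing removes leftover medium, and matching the density makes the counts comparable.

4. Dilute one part suspension to ten parts total in saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Oxidation of this substrate needs ATP inside the peroxisome, which makes it sensitive to these deletions. Set up a cell-free vial to measure background.

5. Incubate for one hour at 28°C with the vials sealed. A leak loses labelled CO₂ and makes a strain look more defective than it is.

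6. Stop with perchloric acid and leave the CO₂ to absorb into NaOH overnight. The acid ends metabolism and drives dissolved CO₂ out of the liquid.

7. Count the trapped CO₂ and the acid-soluble products, add them, and subtract background. Either fraction alone would miss part of the oxidised substrate.

8. Compare ant1Δ with wild type, then each triple mutant with ant1Δ. The first difference shows the contribution of Ant1p, and the second shows that of Pxa1p/Pxa2p. Comparing the triple mutant only with wild type would merge the two.

9. Recheck the genotype of any isolate that matches its parent. Freeze one that consistently oxidises less than ant1Δ as the new stock.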